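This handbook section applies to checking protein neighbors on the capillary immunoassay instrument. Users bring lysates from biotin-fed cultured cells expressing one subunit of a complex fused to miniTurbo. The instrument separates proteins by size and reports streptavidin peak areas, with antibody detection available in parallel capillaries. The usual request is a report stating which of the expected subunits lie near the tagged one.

1. Check whether each subunit, including the bait, has ever been labeled well by a nearby ligase. Peak area reflects local amount, proximity and readiness to accept biotin, so sorting by area can put the nearest subunit last.

2. Run a ligase-only lysate, because naturally biotinylated proteins and nonspecific labeling also produce peaks.

3. Locate each subunit by antibody. This distinguishes an absent protein from one that is present but unlabeled.

4. Accept a small fusion peak if the fusion localizes correctly and labels others above background. Carrying the enzyme does not make a protein a good substrate.

5. Move the ligase onto any expected subunit that remains faint. This is the decisive step, because that subunit no longer has to accept biotin to reveal its neighbors.

6. Report proximity if either direction gives strong, specific labeling. A new bait that marks the original well but itself weakly is probably a poor substrate. If it marks itself well, examine tag position and abundance. Record two negatives as inconclusive, since true neighbors can escape labeling.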